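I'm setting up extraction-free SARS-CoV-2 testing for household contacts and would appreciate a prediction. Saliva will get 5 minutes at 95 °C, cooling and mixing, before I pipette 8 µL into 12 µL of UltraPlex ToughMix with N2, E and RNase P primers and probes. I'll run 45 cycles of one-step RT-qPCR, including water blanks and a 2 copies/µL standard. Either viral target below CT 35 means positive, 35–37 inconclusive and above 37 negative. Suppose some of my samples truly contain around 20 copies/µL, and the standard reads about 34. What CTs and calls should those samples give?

Your 8 µL of saliva would carry about 160 copies, against 16 in the same volume of standard. That tenfold difference is worth about 3.3 cycles at good efficiency, putting the samples near CT 30.7, a little over four cycles inside your positive cutoff.

If one were missed despite good controls, I would first look at the transfer, because an easily pipetted standard says nothing about delivery of viscous saliva. However, delivering 6 µL instead of 8 costs only about 0.4 cycle, and delivering 10 µL gains about 0.3. To reach CT 35 through volume alone, you would have to deliver roughly 0.4 µL, which is essentially a failed transfer.

The other blind spot is RNA degradation or inhibited reverse transcription in the saliva itself. A clean standard would escape both, and RNase P can still amplify from human DNA. Yet you would need roughly a twentyfold loss to make these samples inconclusive, and eightyfold to make them negative, on both viral targets. With heating to reduce nuclease activity and an inhibitor-tolerant mix, a delay of around a cycle is much more plausible in promptly processed saliva.

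Expect CTs of about 30.5–32, with small differences between N2 and E, and positive calls. Ordinary pipetting error will not change those calls.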